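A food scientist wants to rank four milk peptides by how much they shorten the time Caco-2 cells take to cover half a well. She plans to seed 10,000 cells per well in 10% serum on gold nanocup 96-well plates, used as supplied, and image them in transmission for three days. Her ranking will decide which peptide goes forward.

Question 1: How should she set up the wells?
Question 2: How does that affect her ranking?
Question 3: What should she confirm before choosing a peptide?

Answer 1: Coat with 100 µg/mL polyethyleneimine (PEI) for two hours at 37°C, wash twice with sterile water, and seed 20,000 cells per well.

Answer 2: Her timings depend on sensing cell material very near the gold. Weak attachment and light seeding give patchy curves. Positively charged PEI promotes spreading, generally giving more signal than bare gold, poly-L-lysine or collagen IV.

Answer 3: Results vary between labs, so she should compare coatings first. She should also test each peptide in some uncoated wells, because PEI might bind peptides or mask their effects.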